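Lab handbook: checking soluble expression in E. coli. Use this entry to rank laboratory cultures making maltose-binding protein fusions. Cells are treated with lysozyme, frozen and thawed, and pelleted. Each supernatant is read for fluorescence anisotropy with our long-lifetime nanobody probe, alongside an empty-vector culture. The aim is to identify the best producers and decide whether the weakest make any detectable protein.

Dissolved DNA and RNA survive hard centrifugation and can slow an unbound probe, making clear extract look positive.

1. Lyse with 5 mM MgCl2 and no EDTA, because the nuclease requires magnesium.
2. Digest with Benzonase before spinning, since subtraction cannot restore range. Try 90 minutes at 37 °C.
3. Compare empty-vector extracts incubated with and without nuclease, because the benefit in bacteria needs checking. Increase digestion until readings level off.
4. Immunoblot the supernatant, since warming can degrade or precipitate fusions.
5. Only then examine optics or set detection limits, so removable background is excluded.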